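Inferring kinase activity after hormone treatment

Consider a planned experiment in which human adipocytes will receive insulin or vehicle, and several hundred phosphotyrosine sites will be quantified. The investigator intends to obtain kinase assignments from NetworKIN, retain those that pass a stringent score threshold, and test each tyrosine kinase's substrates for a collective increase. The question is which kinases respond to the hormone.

The customary approach is to keep only stringent predictions, and its weakness is that stringency can make different kinases' substrate sets converge. This occurs among human tyrosine kinases in GPS 5.0, where comparisons should be run at both the 15% and 4% false-positive rates.

The adipocyte assignments, however, come from NetworKIN, in which tightening reduces overlap. Going from loose to strict cuts the proportion of strongly overlapping tyrosine kinases by about half. The customary choice is therefore the right one.

Retain predictions with a likelihood ratio of at least 1. Expect many phosphotyrosines to lose their assignments, and record how many remain. Then test each kinase's set for an increase against the background of quantified sites, correcting for multiple testing. Close paralogs still overlap at this cutoff, so if INSR and IGF1R, for example, draw their signal from the same sites, name them together. The investigator should proceed with the strict analysis and report its enriched kinases as the candidate insulin responders.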